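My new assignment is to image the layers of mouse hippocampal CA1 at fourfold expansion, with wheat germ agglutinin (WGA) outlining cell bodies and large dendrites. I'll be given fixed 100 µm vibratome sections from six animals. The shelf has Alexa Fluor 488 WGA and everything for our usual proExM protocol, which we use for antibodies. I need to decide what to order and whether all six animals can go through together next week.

The usual approach would be to stain with the fluorescent WGA, see that it glows, and trust Acryloyl-X (AcX) to hold it as it holds our antibodies. The flaw is that WGA signal survives standard anchoring poorly in expanded mouse brain. I'd be losing label on top of the 64-fold dilution from swelling, and the unexpanded section would give me no warning.

Perhaps WGA has too few lysines for AcX, or perhaps it anchors and then loses its label during digestion. I needn't settle that. Streptavidin acrylamide brings its own anchors and gives brighter signal either way, so I'll order it, along with biotinylated WGA and ATTO643 biotin.

After mild permeabilization, the sections get biotinylated WGA at 16.7 µg/mL for 20 hours at room temperature, then a wash. Next comes streptavidin acrylamide at 20 µg/mL, also for 20 hours at room temperature, and another wash. That has to precede gelation, and I must avoid free biotin or the readout sites will be filled. Then I do AcX, gelation, digestion and washing as always. Finally, the gels sit overnight in 6 µg/mL ATTO643 biotin before I wash and expand them.

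Labs differ in what they find, so I want to see both the loss and the gain myself. I'll expand three neighboring sections using our usual stain, the streptavidin version, and the streptavidin version without WGA, which shows endogenous biotin and nonspecific binding. A spectrally similar dye on the usual WGA will let me match imaging settings. I'll also plot signal against depth, and try thinner sections or longer incubations if the center is faint. Evidence for tracing major dendrites is limited, so I'll try following a few.

The six animals will wait for this pilot. If our usual stain shows the layers and dendrites, it stays. If both are faint, I check staining and penetration before gelation. If ours is faint and the new one clearly beats both it and the control, all six get the new one.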